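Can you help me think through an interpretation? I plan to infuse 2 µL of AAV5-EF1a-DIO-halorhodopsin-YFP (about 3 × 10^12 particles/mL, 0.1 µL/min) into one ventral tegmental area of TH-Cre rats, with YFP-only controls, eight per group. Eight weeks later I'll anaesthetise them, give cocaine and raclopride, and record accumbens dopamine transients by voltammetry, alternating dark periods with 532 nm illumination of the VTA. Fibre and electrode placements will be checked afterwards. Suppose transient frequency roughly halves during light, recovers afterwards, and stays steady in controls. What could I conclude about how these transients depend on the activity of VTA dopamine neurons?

The obvious reading is that these transients depend on ongoing activity in VTA dopamine neurons. Their frequency falls when you inhibit those cells and returns when you stop. The recovery argues against drug washout or electrode deterioration, and the steady YFP controls show that illumination and heating do not explain the fall.

What could undo this is halorhodopsin in the wrong cells. DIO vectors can express slightly without Cre, and the VTA also contains GABA and glutamate neurons. Your YFP group would not reveal an effect of such leak, because those animals have no opsin. For it to explain the result, however, enough non-dopamine neurons would need enough halorhodopsin to change their firing, and silencing them would have to halve dopamine transients.

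That is unlikely here. Leak comes mainly from rare recombined vector genomes and weak transcription of the inverted cassette, and your dose is ordinary for a rat VTA. Trace expression matters when the payload amplifies its own effect, as a recombinase does. Halorhodopsin moves only one chloride ion per photocycle, so it must be abundant in the membrane to inhibit a neuron. The direction is also largely wrong: the main non-dopamine population is GABAergic, and silencing those cells would tend to disinhibit dopamine neurons and increase transients.

The straightforward interpretation therefore holds. You could conclude that, in anaesthetised rats given cocaine and raclopride, VTA dopamine neuron activity drives a substantial share of accumbens dopamine transients, and that inhibiting these neurons reversibly cuts their frequency by about half. The remaining half need not be independent of firing, because the virus and light will not reach every projecting neuron, and those reached may be only partly silenced.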